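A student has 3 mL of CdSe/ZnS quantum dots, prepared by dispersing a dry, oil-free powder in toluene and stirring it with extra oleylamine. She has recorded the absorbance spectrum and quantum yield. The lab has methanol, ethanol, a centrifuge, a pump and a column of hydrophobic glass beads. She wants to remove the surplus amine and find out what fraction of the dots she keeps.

Start from what the added solvent does to the liquid around the dots. If that liquid is octadecene, methanol leaves it as a separate oil, which can coat hydrophobic beads and hold the dots there. Loading such a column with ethanol works poorly because it dissolves more of the oil, and precipitated dots do not stick unaided.

Here the liquid is toluene, which mixes completely with methanol. There is therefore no second liquid phase and no film to preserve. Methanol simply makes the dots aggregate while free amine stays dissolved. Dense aggregates sediment, so ordinary precipitation and centrifugation is the right choice.

Add methanol until the sample stays cloudy, then spin it. Check the supernatant under ultraviolet light, adding methanol and spinning again if it glows strongly. Decant and redisperse the pellet in a known volume of toluene.

Absorbance is proportional to concentration, so absorbance times volume tracks the amount of dots. It follows that recovery = (A × V) of product / (A × V) of feed, using dilution-corrected first-exciton peaks. Finally, remeasure the quantum yield.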